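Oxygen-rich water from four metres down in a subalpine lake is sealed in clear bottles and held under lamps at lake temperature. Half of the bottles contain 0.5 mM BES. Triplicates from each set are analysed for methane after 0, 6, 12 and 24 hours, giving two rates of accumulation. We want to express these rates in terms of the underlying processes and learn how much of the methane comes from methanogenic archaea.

Let M be methanogenic production and N be all other production minus oxidation. Then:

control rate = M + N

BES removes a fraction e of M. In lit, oxygenated water it can also stimulate other net production by an amount S, so:

BES rate = (1 − e)M + N + S

Subtracting and rearranging gives:

control rate − BES rate = eM − S

M = (control rate − BES rate + S) / e

Simple subtraction assumes that e = 1 and S = 0. Yet S can be many times the control rate, possibly because photosynthetic bacteria respond to BES, although that explanation rests on correlation.

Now suppose that inhibition is perfect and the rates are equal. The equation reduces to M = S, with S unknown, so it places no ceiling on M. No constant can replace S, which varies even within one lake.

A separate observation is therefore required. Measure mcrA and methanogen 16S rRNA genes and transcripts in unamended bottles at 0 and 24 hours. Absence in a sufficiently sensitive assay supports a small M. Without such evidence, report the difference only as the net effect of BES.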